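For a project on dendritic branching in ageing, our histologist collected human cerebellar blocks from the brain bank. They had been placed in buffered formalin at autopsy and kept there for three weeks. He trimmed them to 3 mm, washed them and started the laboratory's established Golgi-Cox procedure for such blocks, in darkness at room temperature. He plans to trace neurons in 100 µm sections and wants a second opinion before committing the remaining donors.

Golgi-Cox images arise when metal deposits fill a small fraction of neurons, making each stand out against unstained neighbours. The reagents take time to diffuse inward, and the cells must stay intact meanwhile. In brain that was frozen without fixation, warmth after thawing allows the tissue's enzymes to destroy structure during that wait. That is the circumstance in which 30 days on ice is worthwhile.

These blocks spent three weeks in formalin, which has already halted that enzymatic digestion. There is consequently no reason to abandon room temperature. An advantage from cold has not been established for fixed specimens, and it would make the dendrites fill more slowly.

The work should go ahead in the usual order.

1. Trim and wash the remaining blocks in the same way as the first ones, and record each donor's post-mortem interval and fixation time.
2. Immerse them in the laboratory's normal solution, observing its precautions for mercury and chromium salts.
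3. Leave them in the dark at room temperature for the established period, with the customary solution changes.
4. Cryoprotect them in 30% sucrose, and cut the 100 µm sections.
5. Develop, dehydrate, clear and coverslip the sections together, with younger and older donors in every batch.
6. Inspect a spare section for continuous dendrites and an acceptable background. Formalin-fixed material can impregnate unevenly, but patchiness here would point towards fixation or penetration, since the tissue is no longer digesting itself.
7. Trace well-filled neurons without knowing the donor's age, leaving out blood vessels. Count Sholl intersections, which are the crossings of dendrites through concentric circles around the soma, and compare the same cell type, region and depth across donors.

The review finds nothing to change in his incubation, and he can process the other donors as planned.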